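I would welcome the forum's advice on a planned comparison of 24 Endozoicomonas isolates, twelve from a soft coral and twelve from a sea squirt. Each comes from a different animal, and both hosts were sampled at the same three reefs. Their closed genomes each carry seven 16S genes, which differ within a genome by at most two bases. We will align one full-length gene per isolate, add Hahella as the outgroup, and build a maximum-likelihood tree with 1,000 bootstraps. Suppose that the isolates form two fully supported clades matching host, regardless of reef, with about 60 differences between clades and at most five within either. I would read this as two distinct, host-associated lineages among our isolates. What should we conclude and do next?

Sixty differences in roughly 1,500 bases is about four percent divergence, against a third of a percent at most within either group. That is a wide gap, but I want to know whether I could get this same tree without having two host-associated lineages.

My first thought is the choice of one gene out of seven. If every genome carried two divergent kinds of 16S, picking different kinds could split otherwise identical bacteria. But the genomes are closed and their copies differ by at most two bases, so no choice of copy could create a gap of sixty.

Geography could imitate a host effect if the corals and sea squirts came from different places. Here both came from the same three reefs, and the grouping holds across them. Repeatedly culturing one animal's resident strain could also produce a tight clade, but each isolate has its own animal. A sorting of twelve and twelve that exactly follows host is not plausibly chance.

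Could the tree method be responsible? A distant outgroup can misplace the root, and bootstraps can strongly support a biased answer. Yet this separation is visible in the raw distances, with or without Hahella. Transfer of ribosomal genes is conceivable, but it would have to replace all seven copies and still follow host across the reefs. I see nothing here that favours that over ordinary descent.

Cultivation might have missed rarer lineages, so each animal could also harbour the other type. That would matter for a claim of strict host specificity, but the proposed reading is explicitly about these isolates. It also makes no claim about coevolution or formal species status.

None of these alternatives undermines the stated conclusion, and I would be very confident in it. I would run the analysis as planned and, given this result, report two distinct, host-associated lineages among the 24 isolates, with no additional control. The natural next project is to compare the genomes already in hand and ask what distinguishes the two lineages.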